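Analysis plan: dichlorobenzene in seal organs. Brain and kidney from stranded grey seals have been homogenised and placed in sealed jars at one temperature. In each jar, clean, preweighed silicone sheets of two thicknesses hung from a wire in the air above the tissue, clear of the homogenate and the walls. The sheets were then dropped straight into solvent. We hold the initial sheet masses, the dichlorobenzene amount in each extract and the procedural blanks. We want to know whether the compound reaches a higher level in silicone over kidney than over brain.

We will calculate the polymer concentration in the ordinary way, as C = A/m, where A is the blank-corrected amount and m is the initial sheet mass.

That calculation runs high when silicone lies in contact with tissue, because the sheet absorbs lipid and the lipid brings extra analyte into the extract. Uptake can then differ twofold or more between organs without following their fat content, so each sheet needs correcting by its own weight gain. Our sheets hung in the air. Dichlorobenzene crosses that gap as vapour, but storage fats and membrane lipids are effectively involatile and stay behind. No lipid correction will therefore be applied.

We will confirm equilibrium by checking that the two thicknesses give the same C, and verify that the sheets removed less than 5% of the analyte in each jar. For each seal, we will average the sheets within an organ and divide the kidney value by the brain value. We will report these paired ratios with their geometric mean and its confidence interval.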